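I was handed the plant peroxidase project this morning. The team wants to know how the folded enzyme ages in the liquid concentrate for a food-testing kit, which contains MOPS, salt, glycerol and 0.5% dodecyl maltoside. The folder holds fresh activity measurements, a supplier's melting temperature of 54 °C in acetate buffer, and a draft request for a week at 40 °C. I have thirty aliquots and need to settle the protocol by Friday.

The dodecyl maltoside catches my eye, because the supplier's number was obtained without it. The draft assumes fourteen degrees of headroom that I may not have. Detergent can favour the unfolded state, probably by binding its exposed hydrophobic patches. A scaffolded SARS-CoV-2 receptor-binding domain seems to lose about twelve degrees in 0.75% CHAPS, and a similar drop would put my hold almost at the midpoint.

I can't simply subtract twelve, though. Findings are scattered, and detergents sometimes raise the melting temperature. I need this enzyme's own curve.

First, I'll ask whether the supplier has a value for the same enzyme at our detergent concentration. Anything else is only a rough guide.

Second, I'll follow tryptophan emission between 20 and 95 °C, using the finished concentrate and a version without maltoside. From the barycentric mean wavelength, I'll read Tm at the first transition's steepest slope and note where the baseline ends. Everything else depends on this measurement.

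Third, I'll pick a temperature 10–12 °C under the concentrate's Tm and make sure it precedes that onset. Assuming two states, the unfolded fraction is 1/(1 + exp[(ΔH/R)(1/T − 1/Tm)]), using kelvin and R = 8.314 J/mol/K. A placeholder ΔH of 300,000 J/mol gives 13% with a five-degree gap and 2% with ten, so a small allowance won't do. If Tm turned out to be 44 °C, I'd try 32–34 °C.

Fourth, I'll pull aliquots on days 0, 1, 3 and 7 and assay them against material frozen at −70 °C. If activity drops early, I'll suspect my setting. If it survives, I'll remember that refolding on the bench could hide unfolding in the incubator.

Finally, I won't treat an absence of aggregates as reassurance, since function can go long before they appear. The incubator request can wait until I've seen the melt.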